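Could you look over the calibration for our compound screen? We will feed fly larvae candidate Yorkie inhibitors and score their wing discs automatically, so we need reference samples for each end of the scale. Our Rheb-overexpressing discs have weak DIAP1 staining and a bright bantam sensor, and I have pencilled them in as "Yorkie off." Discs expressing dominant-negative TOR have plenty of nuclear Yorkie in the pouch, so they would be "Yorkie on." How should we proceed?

Replace both standards. High TOR lowers DIAP1 protein and bantam activity without detectably reducing Yorkie activity. Both oppose apoptosis, so a death-promoting response could explain their agreement. Low TOR makes Yorkie more nuclear and less phosphorylated while its target binding and output fall.

Calibrate with yorkie knockdown and warts knockdown instead. Score fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 reporter, since your compounds might also affect TOR. Require hits to lower these reporters, and resolve conflicts by Yorkie chromatin immunoprecipitation. Evidence for the TOR patterns is limited, so run your original standards alongside.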